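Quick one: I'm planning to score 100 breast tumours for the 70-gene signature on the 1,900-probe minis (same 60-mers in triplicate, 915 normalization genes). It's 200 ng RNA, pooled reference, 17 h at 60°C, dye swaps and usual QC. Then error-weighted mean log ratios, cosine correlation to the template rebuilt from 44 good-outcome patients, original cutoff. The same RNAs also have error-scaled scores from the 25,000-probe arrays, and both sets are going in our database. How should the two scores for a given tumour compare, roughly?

I'll picture one transcript going through this. It comes from the same extracted RNA in both cases, so there is no living tissue left to change its expression. It gets copied and labelled, then spends 17 hours at 60°C competing with its reference counterpart for the same 60-mer. It meets the same binding partner on either slide, and having fewer unrelated spots nearby hardly matters. Triplicate spots could alter capture a little, but they do so for sample and reference alike, which preserves the ratio.

I do wonder about normalization, since 915 genes now stand in for the whole array. An offset in all the log ratios would move a cosine correlation. But that is a large set chosen for the job, and dye swaps remove most of the remaining dye bias. The offset would have to be an appreciable fraction of the signature's own expression differences, which seems unlikely with intact RNA and passing QC.

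Then there is the arithmetic. Error-scaled values and error-weighted mean log ratios have different units, so could the scores land on different scales? Cosine correlation ignores overall magnitude, and the template has been rebuilt for the new measurements. What remains is a different weighting of individual genes. To change the score greatly, that would have to favour genes telling a different story from the rest, whereas many of these 70 move together. I expect some scatter from it, with little systematic shift.

So I expect a given tumour to get about the same score on both. As rough estimates, the correlation across tumours should be 0.9 or better, with typical differences of 0.05 to 0.1. Most calls should agree at the original cutoff, with perhaps five to ten of the 100 switching, mainly those near the threshold. I would store both scores, labelled by platform and calculation.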